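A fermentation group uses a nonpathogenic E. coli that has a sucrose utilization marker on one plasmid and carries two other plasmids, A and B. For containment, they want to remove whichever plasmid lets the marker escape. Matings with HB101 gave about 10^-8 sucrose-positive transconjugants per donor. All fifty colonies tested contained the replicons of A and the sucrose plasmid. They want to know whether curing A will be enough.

A quick yes would mistake the route visible in HB101 for the only route, possibly leaving B free to export the marker.

Consider how a colony arises. Route i makes a transferable molecule with frequency r(i), that molecule crosses with frequency t(i), and it yields a colony in recipient j with relative success s(i,j). Its contribution is roughly r(i) × t(i) × s(i,j). When total transfer is around 10^-7 or lower, several rare rearrangements may compete, and s can decide which dominates. Picking more colonies leaves s unchanged. Changing recipients can alter it, even between recA⁻ E. coli strains.

The first and most important step is therefore to vary j. Mate each of four independent donor cultures with three counterselectable, sucrose-negative recipients, such as HB101, DH5α and a non-K-12 strain.

Second, set the depth. A class of proportion p escapes n independent picks with probability (1−p)^n, so 95% detection requires n = ln(0.05)/ln(1−p), or 29 at 10%. Because p belongs to one recipient, score 20–30 colonies from each, across matings, for the marker and all replicons. Never pool recipients, and add another if they differ.

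Third, identify the molecules against donor long reads. The marker inserted into A or B suggests transposition, and joined replicons indicate fusion. A solitary replicon does not exclude a helper.

Fourth, separate r from t. Transform each product into one plasmid-free host and re-mate into a common recipient and the original recipient. The rearrangement already exists, so a large increase suggests that r was limiting. Then r is approximately the first-round frequency divided by the conjugative plasmid's own frequency. Failure suggests helper dependence.

Fifth, test the original sucrose plasmid alone and with each candidate helper, intact or transfer-defective, recording detection limits. Cure every helper that supports escape.

The recipient effect is unexplained, and findings differ among laboratories. Let your own comparison show whether it operates here.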